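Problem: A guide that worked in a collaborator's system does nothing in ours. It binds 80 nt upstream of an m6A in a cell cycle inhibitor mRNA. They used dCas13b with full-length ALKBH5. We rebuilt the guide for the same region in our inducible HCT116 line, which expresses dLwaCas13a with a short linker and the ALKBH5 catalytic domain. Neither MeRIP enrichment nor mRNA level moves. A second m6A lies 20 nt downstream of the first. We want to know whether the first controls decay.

The borrowed offset is the first suspect. Reach belongs to the construct, and your collaborator's editor can act far from where it binds. Yours seems to work only when the spacer lies over the methylated base, perhaps because the isolated domain has less grip on RNA. Simply moving closer is unlikely to help, as even 3 nt away can be too far.

1. Put the target inside the guide's binding site, despite ALKBH5's liking for unpaired RNA. With the first m6A numbered 0, select a unique stretch of 28 nt that includes it and reverse-complement it. Begin with −14 to +13.

2. Build alternatives at −18 to +9 and −10 to +17. All three cover the target and exclude the second site. No best register is known, so choose by measured demethylation. Evidence for the cutoff is slim, and carrying the upstream guide along as an expected negative lets you check it.

3. Express the fusion in the cytoplasm, where YTHDF2-mediated decay occurs. Nuclear editing may leave mRNA levels unchanged even when it succeeds.

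4. Harvest about a day after induction and replace MeRIP with SELECT, an elongation and ligation qPCR assay. MeRIP merges your two sites, so the remaining mark can mask a real loss. Normalise the site's Ct to an unmethylated position in the same mRNA, then to uninduced cells, and report 2^(−ΔΔCt). A rise signals demethylation, which will probably be incomplete.

5. Give the downstream m6A its own SELECT probes, because sparing of close neighbours is not well established.

6. Measure mRNA level and YTHDF2 RIP with the active editor, with inactive H204A carrying the identical guide, and with a non-targeting control. Normalise RIP to input. A bound guide can exclude the reader by itself, so only binding loss beyond that seen with H204A supports a role for the methyl group.

Any later swap of Cas13, linker or enzyme calls for fresh tiling across and beside the site.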